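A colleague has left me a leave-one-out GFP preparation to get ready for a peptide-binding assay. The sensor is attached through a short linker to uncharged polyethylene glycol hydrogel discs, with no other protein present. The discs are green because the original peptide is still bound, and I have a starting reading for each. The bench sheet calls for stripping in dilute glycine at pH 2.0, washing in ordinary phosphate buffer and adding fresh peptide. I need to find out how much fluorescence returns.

Before making buffers, I should ask whether the empty sensor has anything to stick to. Trouble arises on a positively charged support such as Ultrabithorax fibers. There, the negative residues around the vacated pocket appear to bind the scaffold as the pH rises, and fresh peptide cannot get in. Such fibers need 1.0–1.25 M NaCl through both stripping and refolding, with 0.5 M being too weak and 1.5 M giving too much background.

These discs are uncharged polyethylene glycol, and there is no scaffold protein. The pocket has no positive support to bind, so I have no reason to add molar salt. The bench sheet stands.

I will strip in the dilute glycine, wash in phosphate until the pH is back to that of the buffer, and read the discs. Half will then receive peptide and half will receive buffer alone. After incubation, I will divide each reading by that disc's starting value. The difference between the two groups will tell me how much fluorescence the new peptide restores.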